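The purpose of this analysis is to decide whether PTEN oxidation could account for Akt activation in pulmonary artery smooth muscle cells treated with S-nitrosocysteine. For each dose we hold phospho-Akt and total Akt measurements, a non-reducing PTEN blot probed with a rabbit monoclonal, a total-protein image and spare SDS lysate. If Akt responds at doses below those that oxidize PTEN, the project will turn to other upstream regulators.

The decision depends on how PTEN oxidation is scored. S-nitrosocysteine can leave oxidized PTEN poorly visible to a monoclonal, so the shifted band's share of the PTEN signal may stay low despite extensive oxidation. Akt would then falsely appear to respond first.

We will therefore define the predictor as 100 × (1 − R_dose/R_untreated), with R being the reduced band relative to lane protein, never to summed PTEN.

Because this detection problem has not been established for every antibody, validation will precede modeling. Spare lysates, freed of any alkylator, will be split for treatment with vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25°C without light. They will be quenched in non-reducing buffer containing 100 mM maleimide and blotted together. Loss will count as reversible oxidation where DTT restores the signal to that of the DTT-treated control. Failure of ascorbate, verified against a known S-nitrosothiol, will favor a disulfide.

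We will then plot phospho-Akt/total Akt against the predictor, redirecting the project only if Akt rises while reduced PTEN is preserved. Parallel changes will justify a causal test.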